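Can more replicates rescue a badly chosen denominator? Urinary metabolites are often divided by osmolality, which falls when people drink. A compound whose concentration stays constant then appears to increase, and recruiting more volunteers only makes the false increase more convincing. Replication reduces scatter, but leaves a moving reference uncorrected.

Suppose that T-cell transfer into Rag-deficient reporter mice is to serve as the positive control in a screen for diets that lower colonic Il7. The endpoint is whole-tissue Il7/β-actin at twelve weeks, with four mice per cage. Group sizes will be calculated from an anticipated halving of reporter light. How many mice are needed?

That calculation ignores a denominator that, like osmolality, falls with treatment. Transfer shrinks the overgrown epithelium, removing β-actin along with Il7, so the loss that dominates the image largely cancels in qPCR. The control could seem to fail at any sample size.

Restoring T cells can even raise the ratio, apparently because they consume IL-7 and lessen its repression of Il7. Hypothetically, threefold fewer producers at 1.5-fold expression give half the light, but up to 1.5 times the normalized mRNA.

Published experience is mixed, so first run a pilot measuring light, qPCR and producer number together. Check that light per producer moves with the ratio. Then size each endpoint from its own effect and variance, using a two-sided test for qPCR.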